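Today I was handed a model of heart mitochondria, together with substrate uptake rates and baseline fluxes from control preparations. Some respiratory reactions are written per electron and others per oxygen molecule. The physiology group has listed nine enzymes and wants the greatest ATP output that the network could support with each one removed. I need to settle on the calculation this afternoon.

Do those mixed conventions matter? They would if I were minimizing summed flux changes from baseline, because each reaction's arbitrary scale would set its weight. I would then compare metabolite turnovers instead. But the group wants maximum ATP output, which is a single flux, and rewriting other reactions with matching bounds cannot move its optimum. Plain flux balance analysis will do. I will impose steady state and the uptake limits, close each enzyme's reactions in turn, maximize the ATP demand flux, and report it relative to the intact network's maximum.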